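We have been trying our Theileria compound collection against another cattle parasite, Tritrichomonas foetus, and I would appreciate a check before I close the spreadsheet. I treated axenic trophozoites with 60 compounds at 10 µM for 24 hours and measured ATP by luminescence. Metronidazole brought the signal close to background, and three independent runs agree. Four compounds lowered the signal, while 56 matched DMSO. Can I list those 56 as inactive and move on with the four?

Yes, provided you state the concentration and exposure time. Negative viability results mislead when the signal comes from a host cell and is taken to represent the parasite inside it. In Theileria-transformed leukocytes, for example, the host can keep growing while parasite load falls sharply, so parasites must be counted separately. Your cultures are axenic, which means the ATP signal already measures the organism you want to inhibit.

Proceed with the standard analysis. Subtract the medium blank and calculate inhibition as 1 − (treated signal / DMSO signal), using the controls on each plate. Set the hit threshold from control variation, for instance three standard deviations below the DMSO mean. Report the 56 as inactive against T. foetus at 10 µM over 24 hours under your culture conditions. They need no additional imaging to support that statement.

Take the four hits into dilution series and fit their IC50 values. As with any luminescence screen, check that they do not inhibit the detection reagent, then assess selectivity on uninfected bovine cells.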